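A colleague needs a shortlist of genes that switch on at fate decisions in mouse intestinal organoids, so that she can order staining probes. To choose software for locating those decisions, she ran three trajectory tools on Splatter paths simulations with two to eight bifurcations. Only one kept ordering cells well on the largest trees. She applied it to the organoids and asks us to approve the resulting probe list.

Hold the order, because the list depends on a tool choice that may be unsound. As Splatter adds bifurcations, unrelated segments increasingly land close together, which misleads some tools much more than others. Her winner may simply tolerate these short-circuits. For each simulated tree, calculate the fraction of nearest-neighbour links joining branches with no common branchpoint. This check is unvalidated, so also inspect plots coloured by true branch. Rerank the tools on trees where such links are rare, then repeat with another simulator, checked likewise. If the winner changes, rebuild the list.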